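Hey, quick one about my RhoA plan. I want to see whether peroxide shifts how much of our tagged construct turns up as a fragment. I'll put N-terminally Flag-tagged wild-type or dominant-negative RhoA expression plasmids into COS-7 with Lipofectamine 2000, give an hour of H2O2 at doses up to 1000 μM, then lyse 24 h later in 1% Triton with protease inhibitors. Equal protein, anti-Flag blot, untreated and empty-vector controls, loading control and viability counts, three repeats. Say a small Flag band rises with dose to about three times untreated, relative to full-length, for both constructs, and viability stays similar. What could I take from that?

Start with the amounts and timing. Roughly, 2 mL of 1 mM peroxide is 2 μmol, and cells plus any pyruvate in the medium can consume much of that within tens of minutes. Your dose is therefore a pulse, followed by 24 hours of synthesis and turnover. Fast-decaying fragments would be gone by harvest, so a persisting rise suggests either a stable piece or a lasting change in processing.

Overexpression, perhaps tenfold or more in transfected cells, could outrun RhoGDI and expose RhoA to cleavage that the native protein escapes. But your question concerns the construct, and untreated cells carry the same load, so that doesn't explain away the dose response.

The denominator also deserves a look. If the fragment were, say, 2% of full-length, reaching 6% by cleavage would barely dent the main band. Getting the same ratio solely by losing full-length protein would require a two-thirds drop, which would be obvious against your loading control on an unsaturated exposure. Similar viability also makes wholesale proteolysis in dying cells an unlikely explanation.

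You could conclude that peroxide dose-dependently increases the relative abundance of an amino-terminal fragment of Flag-RhoA, reaching about threefold a day later. Seeing it with the dominant-negative too suggests that the increase doesn't require normal activation of the construct. The result leaves open whether the fragment is made faster or cleared more slowly, and whether endogenous RhoA does the same, but it answers the question you set.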